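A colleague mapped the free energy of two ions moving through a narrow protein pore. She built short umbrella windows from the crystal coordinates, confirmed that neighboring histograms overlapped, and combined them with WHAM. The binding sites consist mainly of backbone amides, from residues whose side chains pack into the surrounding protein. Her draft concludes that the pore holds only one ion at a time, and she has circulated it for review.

The sites are made of backbone, so even outward-facing side chains can reshape them by changing rotamer. If such changes are rare, short windows never equilibrate them, and a stable two-ion state can vanish despite excellent overlap. Before concluding, she should inspect those residues' torsions in each window. For any slow one, she should rebuild the map once per rotamer, restraining it throughout and analyzing each set separately. She should then calculate that torsion's free-energy profile at each fixed ion occupancy. A rotamer that stabilizes two ions should gain population when both are bound.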